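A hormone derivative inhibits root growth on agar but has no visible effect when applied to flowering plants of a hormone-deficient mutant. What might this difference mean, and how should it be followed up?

My first guess would be a difference in delivery. Roots on agar sit in the compound for days, whereas a spray dries quickly and must cross a cuticle to reach tissue that may respond only briefly. Alternatively, the derivative may need converting to the active hormone by enzymes that flowers lack, or the root effect may reflect toxicity or contamination with the parent hormone. True selectivity for particular receptors or responses is possible, but is the last explanation to accept.

I would follow it up in this order:

1. Test whether the root effect is specific. Run a dose series, say 0.1 to 50 µM, on wild type, the deficient mutant and a receptor mutant, alongside the parent hormone and solvent controls. Inhibition that persists in the receptor mutant suggests toxicity or another pathway. Activity in wild type but not the deficient mutant suggests that the derivative needs the missing biosynthetic step or endogenous hormone.

2. Check the stock by LC-MS, along with some incubated in medium. Just 1% parent hormone could explain a derivative that appears a hundredfold weaker. Repurify it if necessary.

3. Repeat the flower treatment with better delivery. Apply it directly to young buds daily, with 0.01% Tween 20, at ten to a hundred times the effective root concentration, or feed it through cut stems. Mark the treated buds and run the parent hormone in parallel, because a negative result means little unless a chemically similar active form rescues when applied identically. For a jasmonate conjugate in Arabidopsis, that control is JA-Ile, which can itself fail as a spray even when methyl jasmonate restores fertility.

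4. Measure early response genes in both organs after about an hour. Induction in flowers without rescue suggests that the signal is too weak, brief, mistimed or in the wrong cells.

5. Measure the derivative and parent hormone in rinsed mutant tissue. Parent appearing only in roots points to local conversion, ideally confirmed with a labelled derivative. Finding either in whole flowers doesn't show that it reached the responsive cells in time.

If the compound stays intact and still does nothing in flowers where that matched control rescues, while acting through the receptor in roots without conversion, selectivity becomes worth testing in receptor binding assays.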